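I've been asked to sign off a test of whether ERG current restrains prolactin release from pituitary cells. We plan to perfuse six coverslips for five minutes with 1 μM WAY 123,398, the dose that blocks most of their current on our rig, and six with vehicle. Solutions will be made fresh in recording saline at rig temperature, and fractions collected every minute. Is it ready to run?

I'm borrowing a dose from one kind of measurement for another, so I should ask whether the drug's surroundings change on the way. If they do, its potency can change too. In warm Opti-MEM, even without serum, this blocker loses much of its effect within 15 minutes, possibly through binding or breakdown. Unchanged secretion could then just mean unblocked channels.

But these cells won't meet the drug in culture medium. It arrives in the saline we record in, at the same temperature, and is continually replaced over an exposure about as long as a recording. Our patch calibration therefore already describes the assay conditions, and there is no incubated medium to test.

I'll approve the plan at 1 μM, express each coverslip's release relative to its baseline, and compare drug with vehicle.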